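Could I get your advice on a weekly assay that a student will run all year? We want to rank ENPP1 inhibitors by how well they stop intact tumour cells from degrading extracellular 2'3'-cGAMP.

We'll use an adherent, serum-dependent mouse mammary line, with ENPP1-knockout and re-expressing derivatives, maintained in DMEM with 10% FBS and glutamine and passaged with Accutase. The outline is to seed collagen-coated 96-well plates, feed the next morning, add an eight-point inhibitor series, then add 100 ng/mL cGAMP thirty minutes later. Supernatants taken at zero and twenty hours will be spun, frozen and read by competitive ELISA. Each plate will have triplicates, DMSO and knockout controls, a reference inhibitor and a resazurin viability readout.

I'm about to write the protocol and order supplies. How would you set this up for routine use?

For the ranking to reflect the tumour cells, their ENPP1 must account for most of the cGAMP lost over twenty hours. Uptake could contribute, but the cell volume is tiny relative to the medium, and knockout wells control for it. Accutase might trim surface proteins, although overnight recovery should largely restore them. The substrate concentration, roughly 150 nM, is readily measurable by ELISA after dilution, and resazurin will flag overt toxicity.

The medium is a more serious concern. FBS contains soluble ENPP1 activity that hydrolyses cGAMP, and feeding with maintenance medium would add fresh bovine enzyme to every well just before the assay. Over twenty hours, it could consume much of the substrate, even above knockout cells. Inhibitors would still give convincing curves, and the reference compound would appear to work, but the ranking could largely reflect inhibition of soluble bovine enzyme. Knockout wells would reveal this background without correcting it, since both enzymes draw on the same substrate and may differ in drug sensitivity. Changes in serum lot would add drift over the year.

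Simply omitting serum is risky because this line depends on it, and twenty hours of starvation could alter cell number and enzyme expression. Ordinary heat inactivation cannot be assumed to remove all the activity either. A defined supplement containing recombinant albumin, insulin, transferrin and any necessary growth factors is a better starting point, with collagen helping to maintain attachment.

Serum interference is likely, although its size is uncertain, so adopt the outline with two changes. First, seed in normal medium, but replace the morning feed with gentle washes and a defined serum-free assay medium, shown in a pilot to keep all three lines healthy for twenty hours before supplies are ordered in bulk. Second, include cell-free wells containing that medium and cGAMP on every plate, accepting runs only when these and the knockout wells retain most of their substrate while parental DMSO wells show clear but incomplete loss.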